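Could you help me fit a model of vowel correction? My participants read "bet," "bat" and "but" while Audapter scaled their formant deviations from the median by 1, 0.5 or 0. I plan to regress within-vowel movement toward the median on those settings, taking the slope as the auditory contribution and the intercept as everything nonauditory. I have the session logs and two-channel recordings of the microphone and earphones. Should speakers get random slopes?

Random slopes are reasonable, but replace the predictor first. Your intercept assumes that a setting of 0 delivered no deviation. Natural deviations are so small that tracking and filtering errors can leave something like half of them, so the intercept could contain substantial auditory correction.

1. Extract F1 and F2 from both channels with an independent offline tracker. The logged targets only describe requests.
2. Average over 5–30% of each vowel, when feedback could prompt correction, and separately over 40–60%.
3. Convert to cents with c = 1200 × log2(F / median), using offline baseline medians for each speaker, vowel and window.
4. Compute D = sqrt(c1² + c2²), then R = mean heard D / mean produced D for each speaker and setting.
5. Confirm that R is near 1 at gain 1. Inspect tracks for measurement errors and constant offsets, which can inflate R.

Now regress movement on early-window R. If your lowest values sit near 0.5, the intercept is a long extrapolation. Report the slope over the delivered range, and avoid labeling the intercept nonauditory.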